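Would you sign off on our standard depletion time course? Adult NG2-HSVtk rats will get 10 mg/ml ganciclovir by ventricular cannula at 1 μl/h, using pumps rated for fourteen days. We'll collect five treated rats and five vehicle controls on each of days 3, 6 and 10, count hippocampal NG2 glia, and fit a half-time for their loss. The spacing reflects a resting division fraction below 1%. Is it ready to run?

Running out of drug won't be a problem, as fourteen-day pumps outlast your final collection.

Look again, though, at setting the sampling interval from a rate that the intervention can change. A population that makes up its losses by dividing may expose more and more of itself to an agent that kills dividing cells. Its collapse can then fit entirely between the start and the first observation.

NG2 glia respond to missing neighbors by proliferating, and continuous ganciclovir probably destroys each new set of responders. All three of your collections could land on the floor of the curve. You'd have used thirty rats without measuring a half-time, and any fitted value would probably be much too long.

Move the schedule forward before you start. You're delivering 240 μg a day, at which these rats can lose about 85% of their hippocampal NG2 glia by 24 hours and over 99% by 48. I'd collect at 6, 12, 18, 24 and 48 hours, with extra animals around one day, when variation is large. The picture from other labs is mixed, so check a few rats at 24 and 48 hours before committing the cohort. Count only cells with both NG2 and Olig2, because debris and pericytes would disguise the fall, and fit the two hemispheres separately.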